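Dear colleague,

A cell biologist naturally assumes that bafilomycin, which stops lysosomal digestion, will trap a protein at its destination. But the pump it inhibits also acidifies the Golgi, where prolonged treatment probably stalls some proteins, so delivery to lysosomes is underestimated.

Likewise, microbiologists add catalase to honey and credit the lost antibacterial activity to peroxide. Catalase can also weaken another ingredient, methylglyoxal, so peroxide gets too much credit. Both tools reach a second process that feeds the measurement.

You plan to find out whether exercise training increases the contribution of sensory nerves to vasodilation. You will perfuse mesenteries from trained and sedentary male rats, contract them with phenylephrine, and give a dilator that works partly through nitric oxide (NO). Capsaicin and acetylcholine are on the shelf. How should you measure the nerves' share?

The tempting method, subtracting what survives capsaicin, charges everything lost to one target. Capsaicin would be your catalase and endothelial NO your methylglyoxal. Since NO promotes dilation, the nerves' share would be inflated, and a training effect on endothelium could pass as neural.

Capsaicin releases the peptide CGRP, which nearly abolishes stimulated NO production within an hour. Prostanoids compensate, so normal acetylcholine relaxation proves nothing about NO. Test it separately in companion beds, using 10 µM indomethacin, 70 mM KCl and 100 nM acetylcholine.

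For the share itself, give indomethacin and 100 µM nitro-L-arginine for at least 45 minutes, match tone, and compare capsaicin (1 µM, 20 minutes) with vehicle in each group. A persisting difference supports a neural component. Corroborate it without capsaicin, using 300 nM of the antagonist CGRP(8–37).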